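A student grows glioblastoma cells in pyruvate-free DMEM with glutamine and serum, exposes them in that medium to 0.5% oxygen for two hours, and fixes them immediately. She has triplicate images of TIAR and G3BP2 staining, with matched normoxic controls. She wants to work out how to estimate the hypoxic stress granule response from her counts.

A granule count reflects both the stress applied and whether the medium permits assembly. Sodium pyruvate can suppress assembly during acute hypoxia, so counts from media containing it may understate the cells' capacity to respond. Her DMEM lacks pyruvate, so no medium switch is needed and the direct comparison stands.

For each replicate, calculate P = 100 × cells with double-positive cytoplasmic foci / cells scored, using at least 100 cells. Normoxic counts measure background, while hypoxic counts include background and induction. The response is therefore P(hypoxia) − P(normoxia), averaged across replicates.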